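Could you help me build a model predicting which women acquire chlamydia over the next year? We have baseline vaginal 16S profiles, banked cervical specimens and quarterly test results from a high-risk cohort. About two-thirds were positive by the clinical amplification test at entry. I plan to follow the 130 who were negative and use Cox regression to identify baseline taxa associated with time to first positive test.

Start by establishing who was really uninfected at entry. An infection missed then and detected three months later looks like acquisition, so taxa that accompany existing infection could appear to predict it.

Calculate p(1−Se)/[p(1−Se)+(1−p)Sp] from prevalence p, clinical sensitivity Se and specificity Sp. With 95% sensitivity and specificity near one, about 9% of your negatives, or a dozen women, would already be infected. Try other sensitivities too.

Search all baseline libraries using a database that includes Chlamydia trachomatis. Do not discard hits on the strength of the clinical assay's detection limit, which says nothing about what its swab picked up. Run replicate, specific qPCR on fresh extractions of those women's banked specimens. Most should confirm, although supporting evidence is sparse, so include blanks and women negative by both methods to measure background.

If confirmation clearly exceeds background, count confirmed women as infected at baseline and remove them from the at-risk set. Do not add clinical positives to that set for lacking reads. Then fit your model, and refit with the original 130 to see which predictors depend on the correction.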